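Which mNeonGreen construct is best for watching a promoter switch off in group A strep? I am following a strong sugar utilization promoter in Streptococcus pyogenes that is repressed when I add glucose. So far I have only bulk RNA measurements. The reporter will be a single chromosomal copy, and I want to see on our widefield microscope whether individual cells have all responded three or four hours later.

Use mNeonGreen carrying the species' own ssrA degradation tag with its ending changed to LDD. Untagged protein lingers after shutdown, while ASV, the familiar choice from E. coli, leaves single-copy S. pyogenes almost invisible. LDD is often called non-degradable, but here you can expect visible cells that lose roughly half their signal within three hours of synthesis stopping. Any continued growth adds dilution. The evidence is limited to one strain and promoter, so check brightness against a promoterless control, and confirm decay by blocking translation.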